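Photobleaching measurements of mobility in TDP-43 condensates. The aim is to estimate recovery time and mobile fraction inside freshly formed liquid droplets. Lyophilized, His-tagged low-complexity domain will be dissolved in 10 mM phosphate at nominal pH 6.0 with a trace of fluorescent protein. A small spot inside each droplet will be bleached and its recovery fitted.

1. Start near 40 μM and image after 5 min at 25 °C, because spot bleaching needs droplets several micrometers wide.
2. If droplets are tiny or the sample is clear, view a lower concentration before adding protein. At 100 μM this preparation gives nonfusing, submicrometer droplets. Bleaching these whole reports exchange with the surroundings more than internal mobility.
3. Do not select by cloudiness alone, since 200 μM looks clearer than 100 μM.
4. Collect recovery curves from the sample whose droplets fuse and comfortably exceed the bleach spot.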